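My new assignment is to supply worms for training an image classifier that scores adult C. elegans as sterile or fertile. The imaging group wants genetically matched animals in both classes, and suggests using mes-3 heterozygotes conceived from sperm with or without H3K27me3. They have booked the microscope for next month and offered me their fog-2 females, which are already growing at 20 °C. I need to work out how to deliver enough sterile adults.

Those females might leave my sterile class empty. The phenotype is said to depend on mothers carrying both mes-3/+ and homozygous fem-2(ts), so the way I stop selfing matters. I'll grow such mothers at 24 °C to feminize them, add homozygous or heterozygous mes-3 males, and keep matings and progeny at 15 °C. Most heterozygous daughters of homozygous fathers should then be sterile. If they aren't, I'll audit the maternal stock and incubators before blaming their working allele. Since the dependence is sparsely documented, a small parallel cross can show whether the offered females are usable.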